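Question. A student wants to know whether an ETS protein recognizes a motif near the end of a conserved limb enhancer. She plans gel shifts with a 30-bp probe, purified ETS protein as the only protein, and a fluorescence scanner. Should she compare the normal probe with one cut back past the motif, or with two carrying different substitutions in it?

Model answer. Mistaking another factor's band for ETS is no concern, since no other protein is present.

Altering a site in place can mislead when the readout depends on many cooperating parts, because the damage may spread to the others. In embryos, substitutions can silence an enhancer that tolerates deletion of the region, possibly by disrupting a complex or leaving a neighboring repressor unopposed. Both explanations need additional proteins. This assay measures one protein's binding directly, which is the textbook use of substitutions, and shortening the probe would needlessly change its length and flanks.

She should use the two substitutions, destroying the motif while keeping each probe at 30 bp, and titrate the protein against all three probes. A shift that weakens or disappears with both mutants shows that binding depends on the motif.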